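A failed human gene knock-in in worms does not show that the protein cannot substitute

In C. elegans, a single-copy human cDNA placed between the worm ortholog's own promoter and 3′ UTR can behave like a deletion, even with a correct insert and full-length mRNA. The same cDNA at the same locus restores behavior at least partway to wild type in a layout with an upstream GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. The usual design can therefore falsely suggest that function is not conserved. Your best bet is to copy the whole working layout.

This is not a like-for-like comparison of UTRs, because the layouts differ in several ways. The native UTR may yield too little protein. Alternatively, GFP::T2A or the cassette may improve expression, or the loxP scar left by cassette removal may impair it.

The difference holds for human PTEN replacing daf-18, scored by salt chemotaxis and tap responses, so check before relying on it for other genes. Keeping the native 3′ UTR is still right when its regulation is essential or under study.

1. Build the locus in this order: native promoter, GFP::T2A, in-frame human coding sequence with a stop codon, and unc-54 3′ UTR. Follow this with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP.

2. Cut just after the start codon, using roughly 500 bp homology arms flanking the worm reading frame. Leave the cassette in.

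3. Make a matched null with the same guide and arms by omitting the human gene.

4. Assay the reference humanized strain beside wild type and null on the same day. For salt chemotaxis, form an overnight gradient from a 50 mM NaCl plug and test 100–200 adults per plate for 40 minutes. Calculate (A−B)/(A+B), where A and B count animals in the salt and control zones. Use plates as replicates.

5. Once the reference clearly rescues, put variants into the identical layout and compare them with it. Include a known inactive variant, which should resemble the null, to confirm that rescue depends on the protein's activity.

If your sequence-verified, transcribed reference knock-in of another gene fails, overexpress the cDNA from an extrachromosomal array in the relevant tissue of the same null background. Array rescue makes redesigning the knock-in's expression worthwhile, without guaranteeing single-copy rescue, while failure calls for checking protein expression and then considering edits to conserved residues in the worm gene.

By default, build the whole working layout and establish rescue with the reference sequence before making variants.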